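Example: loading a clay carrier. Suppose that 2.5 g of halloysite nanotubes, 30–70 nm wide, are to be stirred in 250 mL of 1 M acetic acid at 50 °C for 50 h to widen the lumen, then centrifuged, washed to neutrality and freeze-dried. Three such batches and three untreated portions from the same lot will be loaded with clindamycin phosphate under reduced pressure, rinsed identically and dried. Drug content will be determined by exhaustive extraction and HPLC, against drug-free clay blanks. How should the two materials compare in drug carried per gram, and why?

Consider first what the tube experiences. The acid, initially at about pH 2.4, enters a lumen lined with aluminium hydroxyl groups, while the outer silica face is comparatively resistant. Over the next two days, aluminium slowly dissolves from the inner wall and ends, and the pH drifts upwards. Washing stops the attack.

Could the walls be perforated or broken by then? That generally takes loss of a substantial fraction of the aluminium, as happens in hot, strong mineral acid. Acetic acid at 50 °C is much milder, and a wall roughly 10–25 nm thick contains many layers. I would expect some roughened ends and modest widening, with most tubes still intact when they meet the drug.

Now follow a clindamycin phosphate molecule. Evacuation removes trapped air, and restoring pressure pushes it into a channel many times its own width. Its phosphate group can bind to the aluminium-rich lining, or it can remain in solution until drying deposits it. During rinsing, unbound molecules begin to diffuse out, so long washes would shrink any advantage from extra volume. Erasing or reversing that advantage through surface chemistry would require much of the binding surface to be replaced by silica, which is unlikely with such mild etching. Both materials get the same rinse, and exhaustive extraction counts what remains.

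You should expect the etched tubes to carry modestly more drug per gram, because they have more lumen volume and inner surface for their mass. As a rough illustration, widening a lumen from 15 to 17 nm adds about 28% to its volume and 13% to its wall area, although the gain after rinsing may be smaller. Your comparison is sound as planned. Keep the rinses brief and timed, and use electron microscopy if you want to put a figure on the widening.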